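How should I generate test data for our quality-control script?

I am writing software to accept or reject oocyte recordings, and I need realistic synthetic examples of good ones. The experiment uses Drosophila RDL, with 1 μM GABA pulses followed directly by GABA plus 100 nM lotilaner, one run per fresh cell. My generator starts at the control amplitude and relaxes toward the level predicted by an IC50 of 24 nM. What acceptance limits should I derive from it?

Fix the generator first, or your script will reject good recordings. Lotilaner can potentiate when it first arrives with low GABA. Draw the first peak near 130% of control, let it sag to slightly above control at 30 seconds, and put later peaks near 70%. Allow generous variation in that first peak. No choice of rate makes a simple decline produce this shape.

Your plateau also needs changing. That IC50 describes preincubated receptors and predicts only around a quarter to a third of the current remaining, which overstates early block.

Set the actual limits from reference recordings made this way:

1. Measure a GABA concentration-response curve and confirm that your concentration is around EC10 or below. This limits desensitization and leaves room for an increase.
2. Give a never-exposed oocyte five 30-second GABA pulses at one-minute intervals. Baseline stability is a sound acceptance criterion.
3. Deliver drug and GABA together for two to five pulses with unchanged timing.
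4. For both peak and end-of-pulse current, compute 100 × test current / corresponding current in the last control pulse. Store each pulse separately. Averaging 130 and 70 would make an active drug look inert.
5. Repeat with fipronil, which should inhibit during pulse one, and lotilaner's inactive enantiomer, which should remain within about 10% of control. Verify chiral purity, since traces of active compound matter at high doses.
6. Determine potency in other cells, preincubating for about 75 seconds per concentration and testing near the GABA EC50. Give these files their own template, without an overshoot.

Above all, never reject a cell merely because its first drug response exceeds baseline. Support for this shape is limited to one drug, receptor and concentration pair, so collect new reference traces before using the script on anything else.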